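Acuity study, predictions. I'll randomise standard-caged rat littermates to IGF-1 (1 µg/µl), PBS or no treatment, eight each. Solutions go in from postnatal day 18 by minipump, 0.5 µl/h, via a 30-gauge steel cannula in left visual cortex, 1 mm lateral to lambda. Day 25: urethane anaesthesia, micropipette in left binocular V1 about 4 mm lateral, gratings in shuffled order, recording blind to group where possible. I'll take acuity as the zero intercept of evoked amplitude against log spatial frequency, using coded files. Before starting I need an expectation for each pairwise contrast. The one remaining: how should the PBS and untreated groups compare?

Evoked potential amplitude falls as gratings get finer, and the zero intercept estimates the finest pattern to which the recorded cortex responds. That limit depends on the maturity of the retina and the pathway through to V1. At day 25 it is still rising towards the adult value of roughly 1 cycle per degree. PBS supplies no growth signal, so it could only shift acuity through the surgery or the infusion itself.

Could the cannula or fluid damage the cortex I'm recording from? A 30-gauge cannula is about 0.3 mm wide, and its track and surrounding gliosis should extend a few hundred micrometres. My pipette will be about 3 mm away, well outside that zone. The pump delivers 12 µl a day of isotonic, buffered fluid, or about 8 nl a minute, slowly enough to disperse and clear without appreciable swelling at that distance. The animals also have a week to recover from surgery, with normal vision throughout. Even a modest proportional reduction in response amplitude would leave the zero intercept unchanged. To lower acuity, the procedure would have to weaken responses to fine gratings preferentially, and a small, distant track gives little reason to expect that.

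Both groups share litters, housing, age and recording anaesthetic. My prediction is that PBS and untreated rats will have essentially the same, still immature acuity, differing only by ordinary variation between animals.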